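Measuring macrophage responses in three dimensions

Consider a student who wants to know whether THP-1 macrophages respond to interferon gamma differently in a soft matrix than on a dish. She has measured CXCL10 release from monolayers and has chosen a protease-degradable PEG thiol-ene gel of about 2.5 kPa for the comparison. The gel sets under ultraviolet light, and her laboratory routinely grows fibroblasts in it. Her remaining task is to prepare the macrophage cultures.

Her most consequential decision is when to differentiate. Cytocompatibility depends on the state of a cell as well as on the chemistry around it. Transferring macrophages from a dish seems the fairest comparison, yet they can die under polymerization conditions that spare their monocyte precursors. Greater sensitivity to radicals is a plausible but unproven explanation.

The gel should therefore be formed around monocytes. Untreated cells are suspended at 5 million/mL in precursor containing 2 mM LAP, cast as thin 20–40 µL gels, and illuminated for two minutes at 365 nm and 10 mW/cm². Each gel then spends 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA. At least two washes precede stimulation in PMA-free medium, and secretion is reported per viable cell.

The evidence is narrow, may not extend to primary cells, and varies between laboratories. Anyone adopting this order should count live and dead cells on days 1, 3, and 7, and compare CD11b and CD68 against both dish-grown macrophages and untreated encapsulated cells.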